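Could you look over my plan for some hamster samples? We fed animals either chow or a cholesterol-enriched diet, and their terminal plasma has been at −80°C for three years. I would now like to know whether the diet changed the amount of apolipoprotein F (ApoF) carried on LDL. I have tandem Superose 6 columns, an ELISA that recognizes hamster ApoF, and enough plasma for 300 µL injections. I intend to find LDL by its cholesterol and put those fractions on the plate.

Extend your ELISA to every fraction from before LDL until past albumin, and count any peak near 96 kDa toward LDL. In human plasma kept at −80°C, ApoF slowly detaches from LDL and elutes at that size. After three years, LDL fractions could read almost blank on both diets, concealing a real difference.

Locate the 96 kDa region with size standards and split the ApoF profile at its valleys. Total each peak as concentration times fraction volume, then calculate:

Original LDL-bound ApoF per mL = (LDL peak + 96 kDa peak) / 0.300 mL.

Leave out the HDL-associated peak, which runs at 470 kDa in humans and appears stable in storage. All peaks together should recover about 90% or more of the ApoF loaded.

The evidence for this correction is limited, and you should not assume that hamsters behave identically. Run fresh hamster plasma to confirm that it has ApoF on LDL and lacks the 96 kDa peak. If so, report your sums as reconstructions and compare animals with matched storage times.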